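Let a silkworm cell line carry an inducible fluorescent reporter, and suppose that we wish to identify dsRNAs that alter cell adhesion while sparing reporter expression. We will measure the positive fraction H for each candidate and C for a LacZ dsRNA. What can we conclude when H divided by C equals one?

Let untreated cells give U, with candidate and control preserving fractions h and c. Then H/C = hU/(cU) = h/c. A ratio of one gives h = c, meaning unchanged expression only if c = 1. In Drosophila cultures c can fall below one, so measure it in silkworm cells too. Calculate C/U for LacZ and an independent dsRNA, using the same plate, dose and induction. If only LacZ falls short, apply a remedy already practised, though not comparatively tested: replace it and remeasure retained candidates' fluorescence and adhesion.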